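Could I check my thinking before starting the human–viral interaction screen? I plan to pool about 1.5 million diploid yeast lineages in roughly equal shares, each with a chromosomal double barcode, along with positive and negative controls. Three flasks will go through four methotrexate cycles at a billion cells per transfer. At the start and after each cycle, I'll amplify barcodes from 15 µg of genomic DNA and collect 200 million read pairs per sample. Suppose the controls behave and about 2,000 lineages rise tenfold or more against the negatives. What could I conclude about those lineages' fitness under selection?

With 1.5 million lineages, the first thing to check is whether any step samples too few copies. A billion cells gives roughly 670 per lineage at transfer. At about 26 fg per diploid genome, 15 µg of DNA holds nearly 600 million genomes, or about 380 templates per lineage. Sequencing is the tightest step, at about 130 read pairs per lineage. Together these give roughly 11% sampling noise. Even if extraction and PCR losses doubled or tripled that, it would be far short of tenfold, particularly for a rise sustained over five time points in three flasks.

The pool also changes as selection proceeds, so the winners could crowd out your reference. However, 2,000 lineages start at only 0.13% of the pool, and a tenfold gain over the bulk takes them to about 1.3%. Even a hundredfold gain takes them to only about 12%, leaving the negatives well measured. Gains would have to reach the thousands before the reference counts became thin, and you could then use the earlier cycles.

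A spontaneous methotrexate-resistant mutant could also lift a barcode. One arising during selection starts as a single cell among hundreds, though, and would usually produce a late rise in one flask. Resistance already fixed in a lineage would repeat across flasks, but that would still be a real fitness advantage, with a different cause.

You could therefore conclude that lineages rising consistently across the flasks really are fitter than the negatives under this selection. Tenfold over four cycles means at least about 1.8-fold per cycle, or 0.58 natural-log units, and you can rank them by the slope of log abundance relative to the pooled negatives. Attributing each advantage to a specific human–viral interaction is a further step, for which you would check for promiscuous partners and retest rebuilt strains.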